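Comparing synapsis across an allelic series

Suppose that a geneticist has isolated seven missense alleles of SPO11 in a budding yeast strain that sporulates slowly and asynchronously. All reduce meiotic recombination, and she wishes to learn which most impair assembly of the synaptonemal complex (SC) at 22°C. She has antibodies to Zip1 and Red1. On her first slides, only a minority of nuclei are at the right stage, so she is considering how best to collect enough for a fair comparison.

The obvious solution, deleting NDT80 so that nuclei accumulate in pachytene, changes the property being measured. Given a greatly extended prophase, a mutant that ordinarily makes only scraps of SC may form some in nearly every nucleus, probably because its residual Spo11 goes on making breaks. An equally defective mutant may gain almost nothing. Uniform arrest can thus conceal differences or exaggerate them, while wild type looks much the same.

Stages should instead be matched at the microscope. Keep NDT80 functional in isogenic homozygous diploids, fix the temperature, and follow each strain to find when Red1-positive nuclei and SC are most abundant. About a day is a sensible first guess here. Score at least 100 Red1-positive nuclei, however many slides that takes. Two or more Zip1 lines indicate partial SC, and lines throughout indicate full SC. Report (partial + full) / Red1-positive nuclei and full / (partial + full), confirming the order in earlier and later samples.

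Whether short arrest in fast strains such as SK1 misleads similarly is unsettled. Parallel arrested and unarrested cultures provide the test.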